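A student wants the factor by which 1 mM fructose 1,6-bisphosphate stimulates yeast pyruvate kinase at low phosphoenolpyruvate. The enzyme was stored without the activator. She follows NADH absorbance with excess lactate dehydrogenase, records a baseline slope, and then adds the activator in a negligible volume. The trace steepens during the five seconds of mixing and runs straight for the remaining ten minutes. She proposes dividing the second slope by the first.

These traces arise because each pyruvate formed consumes one NADH. With extinction coefficient ε and path length l, the enzyme's rate is v = −(dA/dt)/(εl), so the slope reports activity at every moment.

Suppose the activator moves the rate from v₀ to v∞ with rate constant k. Then v(t) = v∞ − (v∞ − v₀)exp(−kt). Averaging over an assay of length T shows that the fraction of the increase captured is

f = 1 − [1 − exp(−kT)]/(kT).

When kT is small, most of the increase is missed. That is the concern with Trypanosoma brucei S-adenosylmethionine decarboxylase, which appears to respond slowly even to millimolar putrescine. For that enzyme, both arms are held for about two hours at 37°C before substrate is added.

Here the change in slope is finished within mixing, and no further steepening follows. Thus kT is very large and f is effectively 1. Preincubation would add nothing. She should exclude the mixing interval, subtract the enzyme-free drift from both slopes, and divide as proposed. The factor εl cancels.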